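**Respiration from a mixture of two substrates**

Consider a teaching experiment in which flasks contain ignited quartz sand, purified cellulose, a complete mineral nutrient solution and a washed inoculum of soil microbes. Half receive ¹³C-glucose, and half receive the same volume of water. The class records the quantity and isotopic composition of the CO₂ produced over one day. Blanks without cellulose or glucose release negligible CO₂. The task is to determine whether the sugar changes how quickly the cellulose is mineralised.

The choice of measurement depends on what the unlabelled material contains. Natural soil organic matter holds both carbon and nitrogen. Microbes can dismantle it for nitrogen while respiring an added sugar, so its CO₂ output may fall even as gross nitrogen mineralisation rises. In that setting, gas measurements need to be paired with ¹⁵N pool dilution.

Purified cellulose contains no nitrogen, and ignited sand supplies no organic matter. There is consequently no nitrogen release from the substrate for the gas data to overlook. Ordinary two-source partitioning is appropriate.

First, express the ¹³C abundance, A, of the glucose and of the CO₂ from each flask in atom%. Next, find the fraction derived from cellulose:

f = (A_glucose − A_amended)/(A_glucose − A_control).

Multiply each amended flask's total CO₂ by f, and subtract the mean output of the flasks given water. Judge the difference against the variation among replicates. A positive value means that glucose accelerated the mineralisation of cellulose during that day, and a negative value means that it slowed it.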